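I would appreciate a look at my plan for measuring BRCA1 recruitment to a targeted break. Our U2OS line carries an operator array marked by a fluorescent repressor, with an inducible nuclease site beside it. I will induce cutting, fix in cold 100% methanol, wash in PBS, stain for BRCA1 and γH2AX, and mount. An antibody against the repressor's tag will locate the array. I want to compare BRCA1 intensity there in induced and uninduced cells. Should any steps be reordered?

Your order is fine. The time to rearrange a protocol like this is when the locus is found by a FISH method that needs methanol:acetic acid. Given before the antibodies, a 1:1 mixture removes most γH2AX foci from U2OS cells, so one fixes in methanol and postpones the acid until staining is over. The extent of the loss varies from lab to lab, and anyone using that mixture should check both orders against methanol alone.

You locate the array through its tagged repressor, and your cells go from methanol to antibodies to mounting medium. They never meet acetic acid, so there is no acid-related loss to prevent.

Use the normal controls, including a coverslip without primaries and single stains to check bleed-through. Outline the array in the repressor channel, measure BRCA1 within that outline, and subtract the nearby nuclear background. Let γH2AX confirm that induction caused damage at the site. Keep exposure settings the same for induced and uninduced cells, and go ahead with methanol fixation and staining as you have written them.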